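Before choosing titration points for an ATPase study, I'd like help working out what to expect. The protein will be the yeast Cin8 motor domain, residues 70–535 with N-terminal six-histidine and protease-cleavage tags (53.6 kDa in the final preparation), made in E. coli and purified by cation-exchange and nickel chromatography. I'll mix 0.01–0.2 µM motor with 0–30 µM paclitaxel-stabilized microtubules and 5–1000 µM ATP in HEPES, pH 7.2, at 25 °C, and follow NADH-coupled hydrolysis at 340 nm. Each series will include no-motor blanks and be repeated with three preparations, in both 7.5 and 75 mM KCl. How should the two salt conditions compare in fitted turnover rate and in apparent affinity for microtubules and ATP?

Kinesins dock on microtubules partly through electrostatic contacts, which salt screens, whereas turnover at saturation depends mainly on steps within the bound motor. Expect the clearest change in apparent microtubule affinity, with half-saturation requiring more tubulin in 75 mM KCl, roughly severalfold or more. Fitted turnover and the Km for ATP should change much less, provided that the other substrate is saturating.

At 7.5 mM KCl, concentrate points below about 2 µM tubulin, and use a quadratic fit if half-saturation approaches the motor concentration. At 75 mM, extend to 30 µM to define the plateau. For ATP, use roughly twofold steps from 5 to 1000 µM in both conditions.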